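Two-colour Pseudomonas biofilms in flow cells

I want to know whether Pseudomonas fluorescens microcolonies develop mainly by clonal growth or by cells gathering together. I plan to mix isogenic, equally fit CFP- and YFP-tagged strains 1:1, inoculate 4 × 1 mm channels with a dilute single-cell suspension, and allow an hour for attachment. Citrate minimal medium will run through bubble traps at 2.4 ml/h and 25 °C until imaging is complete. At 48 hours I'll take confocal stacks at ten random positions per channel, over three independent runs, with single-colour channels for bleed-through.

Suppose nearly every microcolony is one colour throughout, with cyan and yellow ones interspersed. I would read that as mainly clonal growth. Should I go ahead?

Let's ask whether anything could make a microcolony assembled from unrelated cells look like one colour. With a 1:1 mixture, gathering should usually combine cyan and yellow, unless the labels cause sorting or we fail to see one of them. Cytoplasmic fluorescent proteins in isogenic, equally fit strains give little reason for colour-specific adhesion. Clumps carried over from the separate cultures could mimic clones, but we are starting with a dilute single-cell suspension.

The medium deserves a look, because Pseudomonas fluorescens can make fluorescent pyoverdine when iron is scarce, and its emission overlaps CFP. However, flow should remove much of the secreted pigment, and the YFP-only channels would reveal any remaining cyan background. It would also tend to make yellow colonies look mixed, which is the opposite of the proposed result. Finding distinct colonies of both colours interspersed argues against either label being masked.

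Both proteins need oxygen to mature, so thick colonies could have dim centres. That should affect both colours, though, and we have continuously supplied medium and signal throughout the colonies. Citrate can influence motility and biofilm structure, but that defines the conditions our answer applies to rather than biasing the readout. The mean flow speed is roughly 0.17 mm per second, which is gentle and laminar. Keeping it running through imaging, with bubble traps, limits disturbance and settling of free cells.

Finally, a single view at 48 hours could miss a few founders meeting early, since two random cells share a colour half the time. But if that were common, we would also expect many mixed colonies, and nearly all are pure.

I would go ahead as planned. The risk of a misleading result looks low, and I would be quite confident reading that pattern as mainly clonal growth in this medium and flow over the first 48 hours.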